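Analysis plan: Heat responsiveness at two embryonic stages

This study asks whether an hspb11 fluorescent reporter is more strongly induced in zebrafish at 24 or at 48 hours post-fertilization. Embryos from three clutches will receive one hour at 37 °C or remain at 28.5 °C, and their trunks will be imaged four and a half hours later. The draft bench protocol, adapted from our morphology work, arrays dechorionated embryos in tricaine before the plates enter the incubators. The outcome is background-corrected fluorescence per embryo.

The bench protocol will be amended so that embryos in the primary comparison receive tricaine only at imaging. Warming appears to activate this reporter through muscle hyperactivity, and anesthesia confined to the heating hour is sufficient to block it. The draft could therefore make both stages appear unresponsive.

At each stage, every clutch will supply four groups of 20–30 embryos: heated and unheated, each with or without about 640 μM tricaine during that hour. Wells will permit movement, and we will verify that warming increases twitching in unanesthetized embryos. Imaging orientation and settings will be fixed.

Fold induction will equal mean heated fluorescence divided by mean unheated fluorescence within the same clutch, stage and anesthetic condition. Stages will be compared using the unanesthetized log ratios, paired by clutch. Tricaine ratios, expected to be near one, will be reported separately as a test of activity dependence.

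Support for this mechanism is limited to one line, anesthetic and heating regimen. Any mechanistic claim will require an independent means of paralysis, and we will not treat a role for Hsf1 as excluded.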